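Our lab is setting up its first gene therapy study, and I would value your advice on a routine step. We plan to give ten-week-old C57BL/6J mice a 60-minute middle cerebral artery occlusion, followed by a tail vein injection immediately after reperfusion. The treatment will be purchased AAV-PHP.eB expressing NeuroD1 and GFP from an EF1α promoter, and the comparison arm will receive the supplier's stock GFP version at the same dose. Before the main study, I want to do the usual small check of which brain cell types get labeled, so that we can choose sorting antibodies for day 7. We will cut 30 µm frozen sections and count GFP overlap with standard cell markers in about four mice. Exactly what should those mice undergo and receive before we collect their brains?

It's tempting to give four healthy mice the stock GFP virus, since the capsid sets which cells are entered. But we're choosing antibodies for the cells that will be green in the real experiment, so let's see what could differ.

The strain is fine, because C57BL/6J mice have the LY6A receptor that PHP.eB uses. Skipping the stroke is harder to defend, since ischemia alters the barrier, kills neurons and brings in reactive glia and myeloid cells. Waiting the customary three weeks would mislead us too, because expression is still rising at day 7.

Could we then use stroked mice with the GFP stock? That assumes the cargo doesn't affect our count. NeuroD1 is a transcription factor chosen to alter cell identity, so it could shift markers or survival even without true conversion. GFP from a two-gene cassette may also be dimmer, and we haven't been told that the stock uses EF1α. We could get a tidy answer from the control and buy antibodies that miss the treated cells. Testing only the treatment leaves the reverse gap, as we'll be sorting both arms.

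So we should give all four ten-week-old mice the full 60-minute occlusion, then inject the tail vein immediately after reperfusion, two with the actual NeuroD1 vector and two with the stock GFP, using the study's lots and dose. We'd perfuse on day 7 and count overlap with neuronal, astrocytic, myeloid, oligodendroglial and endothelial markers around the infarct and contralaterally, including green cells that match none.

We'd expect mainly neurons and astrocytes, possibly in different proportions between arms. We can be confident in the design but less so in that mix, and two mice per vector will reveal only large differences. Before ordering, let's confirm the stock's promoter matches, and allow a spare mouse per arm for stroke losses.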